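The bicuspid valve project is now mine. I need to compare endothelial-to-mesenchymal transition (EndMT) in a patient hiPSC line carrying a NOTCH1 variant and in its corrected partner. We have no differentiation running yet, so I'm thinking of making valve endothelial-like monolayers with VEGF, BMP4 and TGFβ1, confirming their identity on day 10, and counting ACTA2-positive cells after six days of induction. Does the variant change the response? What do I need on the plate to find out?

Above all, I need untreated cells that are still endothelial on day 16. Monolayers specified with those three factors can be mostly PECAM1- and NFATC1-positive on day 10, then lose both markers and turn mesenchymal unprompted. If mine did, I could mistake a narrow gap between control and induced wells for a weak response.

BMP and TGFβ signalling promote EndMT in developing valves, which makes them possible culprits, though the maintenance medium or overgrowth by other cells could also be responsible. Either way, the full VEGF-only recipe is my starting point:

1. On day 0, I'll seed 50,000 hiPSCs/cm² on Matrigel in E6 with 25 ng/mL Wnt3a, 100 ng/mL BMP4 and 10 µM Y27632.
2. On days 1–4, I'll feed daily with E6, 20 ng/mL FGF2 and 50 ng/mL BMP4.
3. On day 4, I'll dissociate for 3–5 minutes in 0.05% trypsin-EDTA and replate on Matrigel at 100,000/cm² in E6 with 100 ng/mL VEGF-165 and 10 µM Y27632.
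4. On days 5–10, I'll give E6 with 100 ng/mL VEGF every other day.
5. On days 10–16, controls will stay in that medium, while induced wells get E6 with 100 ng/mL FGF2 and 50 ng/mL TGFβ1.
6. I'll stain day-10 cells and both day-16 groups for PECAM1, NFATC1 and ACTA2.

In iLB C16bm-s16 monolayers, this gives nearly 90% PECAM1-positive cells on day 10 and leaves about 15% of control cells ACTA2-positive on day 16. Results differ between labs, and stability in my two lines is unknown, so each gets its own uninduced wells.

I'll put both lines through the VEGF-only recipe and compare genotypes in batches whose day-16 controls still resemble their day-10 cells and stand clearly apart from the induced ones.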